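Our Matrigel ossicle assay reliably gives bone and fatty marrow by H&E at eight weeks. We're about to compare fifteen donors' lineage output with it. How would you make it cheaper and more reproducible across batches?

First confirm the fat, since holes in leftover Matrigel can mimic adipocytes and distort your donor comparison. Stain existing blocks for perilipin alongside a fat pad, backed by Oil Red O on frozen pilot grafts. Yours may be real, but count only perilipin-rimmed spaces.

I'd save money by placing four implants per mouse, if approved, and harvesting only at eight weeks. Give each donor four to six implants across different mice, randomizing positions. Pilot halving the Matrigel volume before committing.

Reserve one Matrigel lot and one serum lot, bank all donors at the same passage, and standardize cell dose and host age and sex. Include a frozen reference donor in every batch, and spread each donor across batches.

Also check whose tissue you're scoring, because H&E can't distinguish donor from host. Blood-forming cells will be host-derived, and fat may be too. Co-stain a donor marker (human-specific Ku80 for human cells) with perilipin and osteocalcin, and include cell-free plugs. Then score blind in QuPath, treating donors as your biological replicates.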